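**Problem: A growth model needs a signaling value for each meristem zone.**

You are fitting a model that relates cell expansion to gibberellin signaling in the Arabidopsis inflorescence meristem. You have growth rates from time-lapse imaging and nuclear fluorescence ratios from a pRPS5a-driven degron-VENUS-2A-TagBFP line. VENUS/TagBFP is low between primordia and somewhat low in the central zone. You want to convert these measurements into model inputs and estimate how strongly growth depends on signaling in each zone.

Map the ratio in a matched nondegradable line before fitting anything. Even degron-free pRPS5a-driven VENUS-2A-TagBFP reads low at the center, so raw inputs can inflate central signaling and distort your fitted parameters.

Image both lines identically. Normalize each control meristem to its peripheral median, then average aligned meristems to obtain the baseline B(x). For each sensor ratio R, enter C − R/B(x), where C is one constant exceeding all ratios. This correction is unvalidated and assumes that both lines share the same multiplicative bias, so fit with and without it and report which conclusions change.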